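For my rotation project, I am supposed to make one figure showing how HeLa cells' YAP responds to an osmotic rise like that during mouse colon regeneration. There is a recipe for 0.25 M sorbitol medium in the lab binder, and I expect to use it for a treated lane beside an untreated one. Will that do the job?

No, the colon's rise is only about 100 mOsm/kg, so I need 0.1 M. That amount lowers phospho-YAP in HeLa within 20 minutes, through OXSR1. Since 0.4 M raises it in HEK293T, I can't assume that extra sorbitol just strengthens the effect.

Other labs' results vary, so I'll confirm the direction with 20-minute treatments at 0, 0.1, 0.2 and 0.4 M, keeping serum and density identical. I'll read phospho-S127 against total YAP and measure CYR61 mRNA too. The figure will center on 0.1 M.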